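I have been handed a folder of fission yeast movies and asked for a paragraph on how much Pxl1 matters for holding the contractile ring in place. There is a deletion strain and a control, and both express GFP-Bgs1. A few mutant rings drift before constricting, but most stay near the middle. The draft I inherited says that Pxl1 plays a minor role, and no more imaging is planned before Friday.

I cannot keep the word "minor." GFP-Bgs1 partly rescues sliding and septation in pxl1Δ, and reportedly benefits another ring mutant. My control has almost no defect to rescue, so sharing the fusion cancels nothing. For Friday I will write, "Pxl1 contributes to ring anchoring in the GFP-Bgs1 background, where its contribution is probably underestimated." I won't apply a correction factor, because the evidence covers only one construct. Afterward I will score Calcofluor-stained septa in both genotypes, with and without the fusion, and let the untagged comparison supply our number.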